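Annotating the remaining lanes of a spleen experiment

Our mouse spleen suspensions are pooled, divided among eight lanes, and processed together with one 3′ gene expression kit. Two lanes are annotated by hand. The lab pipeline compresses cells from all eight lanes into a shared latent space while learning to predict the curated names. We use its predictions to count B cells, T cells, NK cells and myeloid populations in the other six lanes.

Use the supervised pipeline as usual. A label loss deserves suspicion when RNA labels must pass through a joint embedding to unpaired ATAC cells, where it seldom helps and can lower accuracy. Here every lane measures RNA from the same pool, so the classifier trains on the same kind of data that it will label.

1. Apply identical quality filters and gene selection to all lanes, so that processing creates no artificial differences.
2. Train with labels from one annotated lane and hide those from the other, because training accuracy is optimistic.
3. Calculate recall for each type in the hidden lane and average the values. This keeps abundant B cells from masking errors in rare populations.
4. If recall is adequate for your counts, retrain with both annotated lanes and predict the other six. The hidden lane was a fair stand-in for them.
5. Review markers and low-confidence calls, because doublets and very rare types can receive misleading names.
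6. Compare proportions across lanes, which should agree closely because they share one suspension.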